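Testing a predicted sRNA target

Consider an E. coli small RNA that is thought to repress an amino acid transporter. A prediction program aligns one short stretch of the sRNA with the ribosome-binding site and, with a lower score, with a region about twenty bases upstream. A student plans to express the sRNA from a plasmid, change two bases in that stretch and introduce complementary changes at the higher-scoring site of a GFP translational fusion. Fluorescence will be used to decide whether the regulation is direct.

Both alignments use the same sRNA bases. The sRNA mutation therefore spoils two possible duplexes, while the planned reporter repairs only one. A clean switch with that reporter would settle the question, but a failure would not.

The established example is E. coli OxyS, mutated at bases 76 and 77 and overexpressed from a plasmid. A nusG translational reporter compensated only at the top site is not repressed by the mutant and remains slightly repressed by wild-type OxyS. Compensating only the other site also leaves wild-type repression. Changing both −15/−16 and −31/−32, counted from the start codon, switches specificity to the mutant. Pairing at both sites is the likely explanation, although the second change might instead correct misfolding caused by the first. Other pairs need not behave this way, and in most known multisite targets either site reportedly suffices.

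If rescue of the transporter fusion fails, proceed as follows.

1. Confirm that the mutant sRNA accumulates. If it does not, redesign it, since target changes cannot make up for missing RNA.
2. Inspect the nearby sequence, including the region upstream of the ribosome-binding site, for matches to the segment that was mutated. Here the lower-scoring alignment supplies one.
3. Build two further reporters, one compensated at that site alone and one at both sites.
4. Measure all four reporters with empty vector, wild-type sRNA and mutant sRNA.
5. Calculate fold repression as fluorescence with empty vector divided by fluorescence with sRNA, always for the same reporter, because the mutations can alter basal expression.

Look for an altered reporter that responds only to mutant sRNA while the unaltered one responds only to wild-type. Without such a switch, pairing is unresolved, so examine sRNA levels, leader folding and indirect regulation, and try a different compensatory pair at the top site. A switch in the combined reporter does not prove a second binding site, but a switch in any of the three is grounds to accept direct pairing.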